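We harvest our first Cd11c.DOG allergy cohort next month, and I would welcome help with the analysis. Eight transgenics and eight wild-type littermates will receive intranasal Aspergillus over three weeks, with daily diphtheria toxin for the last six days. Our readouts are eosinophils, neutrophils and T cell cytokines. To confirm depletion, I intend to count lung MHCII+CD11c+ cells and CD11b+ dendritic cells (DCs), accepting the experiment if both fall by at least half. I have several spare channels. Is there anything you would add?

Change your acceptance rule, because it could reject a good experiment. With this schedule, expect little or no fall in either total. CD64+ inflammatory DCs can overshoot control numbers enough to cover the entire loss of conventional DCs, even while the allergic response weakens. Make the loss of XCR1+ cDC1s and Mgl2+ cDC2s your criterion.

1. Give the littermates the same challenges and toxin doses as the transgenics, and add counting beads to every sample.
2. Use your spare channels for XCR1, Mgl2, CD26 and CD64. Make sure you can also identify macrophages and plasmacytoid DCs.
3. Gate out macrophages with combinations such as MerTK, CD64 and Siglec-F. A blanket CD64 exclusion would throw away the expanding DCs.
4. Identify XCR1+ cDC1s, then split CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs. Resolve Mgl2+ cells within the cDC2s. Draw these gates on inflamed controls, as some inflammatory DCs carry a little Mgl2.
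5. Display each subset's number and proportion alongside the totals. Its depletion equals 1 − (mean transgenic count / mean littermate count).
6. Account for each total by summing the changes in its non-overlapping subsets, unclassified cells included. Inflammatory gains that balance conventional losses explain a flat result.
7. Verify that cDC1s, plasmacytoid DCs and alveolar macrophages all dropped, and suspect failed depletion if they did not. Interstitial macrophages may be unchanged.

If this pattern appears, describe the mice as having altered DC composition and fewer alveolar macrophages. Read type 17 responses from T cell IL-17, since toxin itself raises neutrophils in this strain. Collect draining lymph nodes too, because some lung populations may shrink simply as inflammation eases. Assigning function to one subset will require Mgl2-DTR, Bdca2-DTR or Batf3-deficient mice.

The evidence for this offset covers one strain, model and time point, and its mechanism is untested. Step 6 will show whether it holds on your schedule.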